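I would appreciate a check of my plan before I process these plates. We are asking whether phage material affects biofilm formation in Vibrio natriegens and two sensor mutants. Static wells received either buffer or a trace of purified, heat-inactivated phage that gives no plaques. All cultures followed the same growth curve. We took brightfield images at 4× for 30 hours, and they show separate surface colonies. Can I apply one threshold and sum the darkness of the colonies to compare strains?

Yes, that plan suits these plates. Counting every dark object becomes misleading when phage lyses much of a culture, because matrix-poor strains can then form bulky aggregates that pass for biofilm. Your preparation is inactivated, and the matching growth curves show no wave of killing. You therefore have no reason to calibrate an exclusion rule against lysis aggregates.

Invert each frame, correct uneven illumination, and smooth the noise. Set the threshold using empty background and a few clear colonies, then hold it fixed across strains, treatments, and times. Remove isolated noisy pixels, and view some masks over the original images to make sure that faint colonies and the edges of large ones are captured. Keep the large colonies, since discarding them would penalize your best biofilm formers.

Add up the background-corrected intensity within each mask. For each strain, subtract the buffer value from the treated value at matching times, and compare those responses across independent cultures. That will tell you whether the material has an effect and whether either sensor is needed for it.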